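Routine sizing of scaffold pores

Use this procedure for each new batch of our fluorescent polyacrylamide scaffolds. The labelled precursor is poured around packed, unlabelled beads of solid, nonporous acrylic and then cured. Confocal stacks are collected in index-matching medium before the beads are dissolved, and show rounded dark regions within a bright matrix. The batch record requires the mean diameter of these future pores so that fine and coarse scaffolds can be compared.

A rushed distance analysis would undersize pores containing trapped matrix droplets, as can happen in coarsened blends, by mistaking the droplets for walls. Here, solid beads exclude the precursor, so proceed normally.

1. Correct depth fading and segment, because dim gel could otherwise pass for pore space.
2. Run the calibrated 3D distance transform on that mask directly, because there are no droplets to remove.
3. Record mean local thickness and label it as volume-weighted diameter, so that batches are compared using the same quantity.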